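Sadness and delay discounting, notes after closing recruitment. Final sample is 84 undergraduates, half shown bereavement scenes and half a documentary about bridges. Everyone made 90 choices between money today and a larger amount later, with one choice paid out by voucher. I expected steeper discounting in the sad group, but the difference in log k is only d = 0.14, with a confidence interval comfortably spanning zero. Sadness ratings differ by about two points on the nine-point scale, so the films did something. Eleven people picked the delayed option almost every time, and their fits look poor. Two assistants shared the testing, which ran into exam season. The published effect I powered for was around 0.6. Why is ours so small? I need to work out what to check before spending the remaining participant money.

My best bet is that the true effect is well below 0.6, since published estimates tend to be inflated. With 42 per group, my interval runs from roughly −0.29 to 0.57, so a modest effect and no effect both remain plausible. Before spending anything, I'll check three things, likeliest first.

- The sadness, or its influence, may have faded over 90 choices. If the ratings came straight after the film, they only show that it started well. I'll compare the group difference in the first and last thirds, allowing for which offers appeared when. An early effect that shrinks would argue for putting the most informative offers straight after the film. I wouldn't count on top-ups, which can renew the mood without renewing its effect on choices.
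- The offers may have missed people's indifference points. The eleven near-ceiling participants have poorly constrained k values, so I'll keep them in, compare the proportion of delayed choices, and fit a hierarchical model. A clearer effect would argue for adaptive offers.
- "Today" may not have felt immediate. If vouchers arrived later or were awkward to spend, I should switch to instant payment.

Assistant and exam season deserve one quick tabulation against condition, but matter little if balanced.

If early choices show an effect, I'll preregister a fresh study with about 30 choices and sadness rated before and after. Detecting d = 0.3 with 80% power takes about 175 per group, though. If I can't afford that, I'll find a collaborator or write up this estimate and keep the money.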